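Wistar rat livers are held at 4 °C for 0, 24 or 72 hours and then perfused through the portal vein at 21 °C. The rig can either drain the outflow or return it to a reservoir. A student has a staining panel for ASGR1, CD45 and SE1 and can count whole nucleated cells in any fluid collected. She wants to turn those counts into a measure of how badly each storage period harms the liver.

Let h(t) be the rate at which intact hepatocytes leave the liver, and n(t) the rate for all nucleated cells. Ignoring losses in the circuit, any sample has a hepatocyte share of 100 × ∫h(t)dt / ∫n(t)dt, integrated over its collection period.

For the first effluent, this is approximately 100 × h(0) / n(0), which reflects only the starting rates. Moderately injured livers release hepatocytes promptly, whereas severely injured ones release them later. The 72-hour group can therefore read roughly eightfold below the 24-hour group. To capture late release, the integrals must span the run, and a recirculating reservoir does that summing physically.

She should thus drain the first 100 ml, recirculate about 400 ml for three hours with consistent pressure limits, and collect the mixed pool before flushing. Within an hour, she should pellet at 200 g, stain, and count ASGR1-positive cells lacking CD45 and SE1 as the numerator.

Because injury also shrinks the denominator, absolute counts belong beside each percentage. The measure is only lightly validated, so she should rank groups and verify that higher shares accompany lower oxygen uptake.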